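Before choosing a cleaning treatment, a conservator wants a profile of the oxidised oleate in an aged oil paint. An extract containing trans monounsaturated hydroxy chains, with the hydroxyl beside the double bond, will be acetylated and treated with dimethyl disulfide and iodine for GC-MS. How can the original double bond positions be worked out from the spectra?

Acetylation makes these chains trans allylic acetates. Some such chains, after four days' treatment at room temperature, yield mostly two isomeric mono(methylthio) thioethers rather than the bis adduct. Their spectra therefore fix only three carbons, say C8 to C10.

Two parents fit that span. Oxygen at C8 requires a C9 double bond, while oxygen at C10 requires a C8 double bond. Finding the oxygen thus settles the bond, and hydrogenation supplies keto and acetoxy chains that place it. Hydrogenate a separate portion of paint extract over Adams' catalyst and interpret both together.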